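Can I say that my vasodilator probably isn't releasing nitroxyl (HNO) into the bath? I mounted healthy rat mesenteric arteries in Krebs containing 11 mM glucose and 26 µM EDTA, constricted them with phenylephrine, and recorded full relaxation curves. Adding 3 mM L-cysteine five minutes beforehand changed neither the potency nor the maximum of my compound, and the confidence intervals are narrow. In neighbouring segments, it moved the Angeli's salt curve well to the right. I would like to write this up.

Yes, that is a fair reading of your curves.

The time to distrust such an overlap is when the Krebs has no metal chelator. Under those conditions, cysteine can leave even a known HNO donor almost unaffected in healthy mesenteric arteries. The suspected, though unproven, reason is that trace copper oxidises HNO to nitric oxide, which cysteine does not block. Your Krebs contained EDTA, and the Angeli's salt shift confirms that scavenging worked in these vessels. You have no reason to repeat the experiment in another buffer.

Go ahead with the normal analysis. For each agent, subtract the pEC50 with cysteine from the control pEC50 to get ΔpEC50, then calculate the fold shift as 10^ΔpEC50. Give confidence intervals for ΔpEC50 and for the change in maximal relaxation, since a fall in either potency or maximum would have counted as inhibition.

List the buffer composition in your methods. In the results, you could write, "Cysteine inhibited relaxation to Angeli's salt but not to the test compound, arguing against mediation by extracellular HNO."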